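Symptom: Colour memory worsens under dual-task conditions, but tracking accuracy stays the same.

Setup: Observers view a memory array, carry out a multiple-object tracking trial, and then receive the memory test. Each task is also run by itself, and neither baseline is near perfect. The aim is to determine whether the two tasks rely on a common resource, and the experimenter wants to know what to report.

The usual first move is to speed up the dots or collect their response first. Neither addresses the unequal timing. Memory must span the entire tracking task, and observers who prioritise tracking can pass the cost to memory even when both tasks are calibrated. Do not report independence yet.

To correct this, synchronise the tasks. Show the colours and target rings for about 1.2 seconds together. Run the motion with the rings gone and the memory discs white. Finish by displaying the tracking and colour probes at the same moment, and then name one randomly drawn question.

Keep individual baselines near 75% correct, using the same displays with one set ignored. Obtain about 250 responses per observer, task and load. Calculate each cost as single-task log odds minus dual-task log odds, with log odds equal to ln[p/(1−p)] for accuracy p.

This remedy has been examined in few people, so verify the direction in each observer. Losses on both tasks demonstrate interference, but leave open whether it occurs during encoding or maintenance.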